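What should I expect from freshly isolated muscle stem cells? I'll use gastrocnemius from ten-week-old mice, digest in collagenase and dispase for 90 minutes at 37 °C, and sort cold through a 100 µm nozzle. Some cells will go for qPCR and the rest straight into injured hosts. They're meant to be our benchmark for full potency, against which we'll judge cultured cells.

Best answer: Your benchmark goes through a good deal, while alive, between the animal and the assay. Cells adjust to handling within minutes, so a supposedly untreated sample may already have shifted. Yeast with the adhesin Als5p show how little it takes: merely pelleting and resuspending them increases their adhesion, so washed cells give a false baseline.

Your digest is the counterpart of that wash. Expect reduced Pax7, raised Myod1 and weaker grafts than these cells could have produced, which would set your standard too low.

Specifically, digestion activates p38 and JNK, harming survival and engraftment in cells that never see a dish. Use 10 µM SB202190 and 2.5 µM SP600125 from mincing through sorting, and one-tenth strength in the harvest buffer and washes. Digest twice for 20 minutes, chilling the first batch of released cells while the second digests. Compared with DMSO alone, you should get better viability, more Pax7 transcript and less Myod1.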